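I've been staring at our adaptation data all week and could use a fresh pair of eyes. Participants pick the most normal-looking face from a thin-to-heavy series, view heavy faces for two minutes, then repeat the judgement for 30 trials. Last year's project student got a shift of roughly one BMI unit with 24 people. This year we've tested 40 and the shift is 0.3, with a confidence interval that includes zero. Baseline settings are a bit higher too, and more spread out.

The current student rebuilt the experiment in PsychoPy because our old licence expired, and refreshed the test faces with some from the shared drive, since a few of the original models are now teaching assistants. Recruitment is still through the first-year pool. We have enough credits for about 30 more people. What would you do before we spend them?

I'd hold the credits and compare the two versions. My best bet is the refreshed faces, because the baseline changed before any adaptation happened.

1. The new series may have a different BMI range, step size or labelling, or differ from the adaptors in cropping and lighting. Check for mixed formats too: the most attractive weight for men's faces can be higher in 3D front and half-profile views than in frontal photographs, though that may not carry over to what looks normal. Split baseline and shift by old versus new faces. If the old ones still give about one unit, regenerate the new ones with the original transform and format.

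2. The rebuild may have lost top-up adaptation. Plot the shift across the 30 trials. An early effect that fades suggests decay, so use about five seconds of adaptors before each trial. Long browsing through the series also erodes the effect.

3. PsychoPy may be stretching the images or converting responses wrongly, especially if the old faces' baselines rose too. Measure faces on screen against the source proportions, check that known frames save the right BMI, and confirm that no heavy faces appear before baseline.

Fix what you find and pilot on five or six colleagues, then spend all 30 credits on that one version, checking power for a shift nearer 0.6. If nothing turns up, test the difference between years directly. An estimate from 24 people may have been high, and both results could reflect a smaller true effect.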